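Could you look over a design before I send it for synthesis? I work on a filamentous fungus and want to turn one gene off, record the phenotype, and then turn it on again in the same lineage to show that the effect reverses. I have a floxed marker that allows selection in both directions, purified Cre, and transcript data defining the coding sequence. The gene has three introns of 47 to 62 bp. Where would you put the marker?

Put it about 7 bp upstream of the start codon supported by your transcript data, and keep every native base. This choice largely determines whether the phenotype comes back. The whole cassette can inactivate the gene either there or in an intron, but you must also live with the 34 bp loxP that remains. Your introns look convenient because they are spliced out. At their size, however, the remnant can cause a substantial loss of function even if you avoid every splice signal. An upstream remnant may have hardly any effect.

Next, draft the sequence as it will read after recombination between the direct repeats. Strip out spare cloning bases and reverse the scar's orientation if it creates a start codon.

Verify the off phenotype in a purified transformant, apply Cre and counterselect. Identify excisants by a flanking PCR product that exceeds the wild-type product by the scar's length.

Results vary among labs and the supporting data are sparse, so test your own gene. Compare several excisants with both wild type and parent, using matched inocula and several time points.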